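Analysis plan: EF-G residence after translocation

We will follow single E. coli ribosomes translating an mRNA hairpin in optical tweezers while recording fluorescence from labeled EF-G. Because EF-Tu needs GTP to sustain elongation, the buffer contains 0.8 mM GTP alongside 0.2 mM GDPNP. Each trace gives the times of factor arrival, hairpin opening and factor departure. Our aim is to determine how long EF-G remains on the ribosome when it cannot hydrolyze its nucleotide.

One mixture cannot establish that lifetime. Bound EF-G appears to escape by exchanging GDPNP for GTP, so recapture of analog can lengthen the stall severalfold.

We will therefore collect GDPNP:GTP ratios of 1:9, 1:4, 1:1 and 3:1, all at 1 mM total, plus a GTP-only control. Release will be timed from hairpin opening, excluding visits that produce no step.

Each condition will be fitted by maximum likelihood to

p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast).

Both the slow fraction f and τslow will be free at every ratio, since a shared lifetime would conceal the dependence under test.

Bleaching could also hide it. We will aim for a bleaching lifetime ten times the longest expected τslow, or correct using 1/τ = 1/τobserved − 1/τbleach. Recordings will last several minutes, with truncated events censored.

If only f increases, we will interpret the data as consistent with departure while analog is still bound. If τslow also increases, and fluorescence shows no gaps suggesting protein replacement, we will report each lifetime with its ratio as indirect support for exchange.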